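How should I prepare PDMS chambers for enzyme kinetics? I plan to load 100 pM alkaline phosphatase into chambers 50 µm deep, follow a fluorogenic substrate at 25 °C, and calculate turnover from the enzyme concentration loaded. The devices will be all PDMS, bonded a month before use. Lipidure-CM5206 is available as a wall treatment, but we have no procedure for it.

Best answer: The open choice is the liquid that carries the coating onto a soft, crosslinked solid. People naturally pick whichever disturbs the solid least. Yet some swelling is probably what allows the coating to become entangled in the surface, and without it the deposit may be barely attached.

For PDMS the harmless-looking choice is ethanol. If that leaves your walls sticky, enzyme can be lost in the inlet or lose activity on the surface. You would divide the rate by more enzyme than is working, and underestimate turnover.

Lipidure from pure ethanol can give almost no protection against albumin adsorption. Make it up at 0.5 wt% in one part ethanol to nine parts chloroform by volume, which gives blocking that persists even after ethanol washes and heat sterilisation. Work in a hood, and avoid polystyrene and acrylic, which chloroform attacks. Find a short contact time that leaves a spare device intact, then dry until both size and weight have settled. Your enzyme may not behave like albumin, so compare its activity before and after passage through a coated chip at 100 pM.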